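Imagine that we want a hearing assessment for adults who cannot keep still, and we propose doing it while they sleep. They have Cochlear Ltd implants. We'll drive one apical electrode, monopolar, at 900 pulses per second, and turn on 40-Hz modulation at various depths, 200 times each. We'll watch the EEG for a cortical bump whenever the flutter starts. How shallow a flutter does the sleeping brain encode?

Think about what happens when adults are awake with this very stimulation. That bump, the change response, usually goes undetected at 25–75% of the dynamic range. But at 50–75%, around four-fifths of them have brain activity keeping time with the flutter. We call that the steady-state response. Whether sleep preserves this gap is an open question. If it does, counting bumps will shortchange our patients.

So start with a few sleepers, at half and full depth, and ask two questions of each recording. Is there an onset waveform after a 14-Hz low-pass filter? And, without that filter, do the complex 40-Hz Fourier coefficients differ from zero? Hotelling's T² at 0.05 answers both.

Now, the implant's electrical artifact keeps time too, sometimes even after cleaning. What separates them is delay. In each person, collect 300 full-depth epochs, 1.024 seconds long, at each of 34, 37, 40 and 43 Hz. Plot unwrapped phase lag in degrees against frequency, and divide the slope by 360 to get seconds. Artifact arrives almost instantly, while the waking brain takes 30–50 milliseconds.

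If the bump survives at half depth, go shallower with both measures. If only neural following survives, use that. If neither does, draw no conclusion and arrange a waking behavioral test.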